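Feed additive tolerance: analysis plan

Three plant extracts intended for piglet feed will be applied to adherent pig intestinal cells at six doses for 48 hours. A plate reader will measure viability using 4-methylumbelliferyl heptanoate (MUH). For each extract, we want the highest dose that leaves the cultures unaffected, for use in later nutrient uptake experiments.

Doses that leave MUH unchanged will require confirmation, because total esterase activity can hold steady despite fewer cells. We do not know whether these extracts behave that way.

Once fluorescence is recorded, the same wells will be fixed and stained for protein with sulforhodamine B, and companion wells will be counted. We will tabulate both assays by dose as 100 × (treated − blank) / (untreated − blank). Any dose that lowers protein and counts will be rejected, however normal its fluorescence. Agreement between assays for one extract will not excuse the others from this check.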